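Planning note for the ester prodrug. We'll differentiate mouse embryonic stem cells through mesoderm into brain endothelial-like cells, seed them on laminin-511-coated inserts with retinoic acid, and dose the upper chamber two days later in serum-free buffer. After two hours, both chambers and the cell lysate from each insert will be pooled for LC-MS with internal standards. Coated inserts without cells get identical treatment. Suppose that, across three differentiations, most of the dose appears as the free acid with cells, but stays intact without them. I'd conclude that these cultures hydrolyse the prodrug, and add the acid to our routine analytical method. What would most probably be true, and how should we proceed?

The main issue is whether something other than the cells could generate the acid. Spontaneous hydrolysis in buffer, catalysis by the laminin coating and conversion during extraction or in the ion source should all appear in the coated inserts without cells. The prodrug stays intact there, so these explanations are unlikely.

Culture medium can contribute esterase activity through serum or albumin supplements, and some protein could remain on the insert. However, dosing is in serum-free buffer, and the blanks receive identical treatment, including the earlier medium exposure. Retinoic acid might alter esterase expression, but that would be a property of the cultures as prepared and would not undermine the conclusion.

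Adsorption to plastic or retention inside cells could imitate loss of the parent compound, but would not produce the free acid as most of the dose. Pooling both chambers with the lysate also makes the result largely independent of barrier tightness and efflux, while internal standards address recovery and ion suppression. Lysis could release enzymes that continue working, although the usual organic solvent quench for LC-MS makes that a small concern beside a two-hour incubation.

Stem cell-derived brain endothelial-like cells may differ from native endothelium, and mouse esterases differ from human ones. Those differences would matter for a claim about the human blood-brain barrier, but the stated claim concerns only these cultures. Likewise, pooling hides where hydrolysis occurs, which the conclusion does not specify. Esterase activity is common in mammalian cells, and agreement across three differentiations makes a batch accident improbable.

It is very likely that the cultures do hydrolyse the prodrug. Go ahead as planned and add the free acid to the routine analytical method.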